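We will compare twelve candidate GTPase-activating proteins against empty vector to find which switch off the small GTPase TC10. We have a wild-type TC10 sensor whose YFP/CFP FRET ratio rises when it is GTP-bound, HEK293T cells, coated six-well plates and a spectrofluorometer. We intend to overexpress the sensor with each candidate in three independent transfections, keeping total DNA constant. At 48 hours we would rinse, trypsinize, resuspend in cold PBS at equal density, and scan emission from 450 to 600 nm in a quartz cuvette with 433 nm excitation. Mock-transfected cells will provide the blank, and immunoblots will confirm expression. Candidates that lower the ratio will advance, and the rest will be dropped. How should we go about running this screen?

A candidate can only lower the ratio if a good share of the sensor is GTP-bound when I read it. Will it be? Overexpression should help, since abundant sensor tends to outrun endogenous regulators. Could it also swamp the candidates? They are overexpressed too and act catalytically, so I doubt that.

What about the optics? Light at 433 nm excites some YFP directly, but with both fluorophores in one sensor, that contribution scales with expression and largely cancels in the ratio. Mock cells at equal density cover scattering and autofluorescence. Neither should reorder the candidates.

Does the nucleotide state survive harvesting, though? The sensor is wild type, so its signal reflects a running balance between GTP loading and hydrolysis, which can shift within minutes. TC10 is a membrane-associated Rho-family protein, and that family responds to adhesion and cell shape. Trypsin removes attachments, the cells round up and internalize membrane, and chilling then slows exchange and hydrolysis, not necessarily equally. The cuvette could therefore report the response to harvesting.

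Wouldn't empty vector correct for that? Only if the gap between samples survived. Suppose attached controls were 60 percent active and a real hit brought that to 20. If detachment lowered the control to 25, the hit would have little room left to fall, and three transfections might not resolve it. Immunoblots would still look fine, and a real regulator would be dropped for good. I cannot be sure of the size or direction of the shift for TC10, but I think the risk is substantial enough to avoid.

I would run the screen on attached cells. Grow and transfect them on coated coverslips cut to fit the cuvette, mount these at a fixed angle in warm, clear buffer, and scan promptly against a mock coverslip. Before dropping any candidate, confirm that an inactive sensor mutant reads clearly below wild type with empty vector in that format, so that a negative result means something.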